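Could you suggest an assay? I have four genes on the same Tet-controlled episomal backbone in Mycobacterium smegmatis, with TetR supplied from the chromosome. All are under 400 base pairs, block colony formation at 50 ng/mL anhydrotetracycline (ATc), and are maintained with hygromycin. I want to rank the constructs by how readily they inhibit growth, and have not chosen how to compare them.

Whenever induction is used to judge several genes, I ask whether it can push all of them past the point where growth suffers. ATc may leave some repression in place, so a gene that needs a lot of protein can pass for harmless, and reveal itself only by transforming poorly into cells lacking TetR.

For that to mislead you, a construct would have to be out of induction's reach. All four of yours block growth at 50 ng/mL, so their thresholds lie within the range you control, and an ordinary titration is the right tool.

Spot tenfold dilutions on selective agar with, say, 0, 2, 5, 10, 25 and 50 ng/mL ATc, with empty vector on each plate. Repeat with independent transformants, and rank the constructs by the lowest dose that reproducibly reduces growth.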